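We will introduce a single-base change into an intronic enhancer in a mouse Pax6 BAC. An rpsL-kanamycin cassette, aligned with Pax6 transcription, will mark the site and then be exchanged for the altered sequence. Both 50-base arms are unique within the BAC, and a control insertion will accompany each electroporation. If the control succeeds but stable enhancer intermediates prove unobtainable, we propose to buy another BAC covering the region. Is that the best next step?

Misdirected recombination at repeats is the obvious concern in an intron, but the unique arms make it unlikely.

My concern is that both the plan and its fallback rely on a single version of a disposable intermediate. Something that serves only as a stepping stone must still replicate faithfully, and its survival can turn on a design choice that seems arbitrary. A second BAC would put the same cassette, facing the same way, amid the same local sequence. If that combination is the trouble, both attempts would fail, and the enhancer would be written off as uneditable.

There is a precedent at human transthyretin, where this cassette yields stable BAC intermediates against the gene's direction but not along it, although it carries its own promoter. The cause is unknown, and one locus cannot tell us which direction a Pax6 intron will tolerate, or whether it matters there at all.

Please make reversal the first contingency or, better, build both orientations in parallel. This needs one more primer pair, with the same arms and the cassette-binding segments exchanged. Screen each set across both junctions with appropriately paired primers, and check positives by restriction digestion and pulsed-field electrophoresis. Retransform into a fresh streptomycin-resistant host, selecting for backbone and cassette. Introduce the base change into whichever version keeps its digest and streptomycin sensitivity after regrowth.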